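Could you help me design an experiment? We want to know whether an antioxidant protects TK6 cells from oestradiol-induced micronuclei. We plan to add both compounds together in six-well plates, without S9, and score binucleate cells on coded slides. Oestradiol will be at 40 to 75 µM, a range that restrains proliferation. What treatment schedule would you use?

I would build it around the restrained proliferation. Whenever a treatment slows a system, a stopping time taken from the untreated system can arrive before the response does. Microbiologists meet this with methane-producing cultures, which for unknown reasons can consume carbon-13-labelled hexadecane weeks later than the ordinary compound, so the customary harvest yields too little labelled DNA.

Your customary deadline would be a 24-hour exposure, chosen for normally cycling cells. Micronuclei arise at division, and your cells probably need longer to get through mitosis in the hormone's presence. Your oestradiol-only wells could therefore match the vehicle wells, leaving the antioxidant nothing to prevent. You might drop a compound that really protects.

One day of oestradiol can give no increase despite substantial cytotoxicity and a recovery period, so put the additional time into exposure. Treat for 48 hours, wash out both compounds, add 4.5 µg/mL cytochalasin B, and harvest 23 hours later. Run vehicle and antioxidant-only wells on that schedule too, keeping them below one million cells/mL and recording any dilutions. Confirm that oestradiol alone raises micronuclei, at a relative population doubling of about 50% or more, before you calculate protection.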